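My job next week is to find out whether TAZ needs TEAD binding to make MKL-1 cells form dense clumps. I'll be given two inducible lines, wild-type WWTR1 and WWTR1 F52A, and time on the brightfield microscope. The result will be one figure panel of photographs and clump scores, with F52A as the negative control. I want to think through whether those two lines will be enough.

The design depends on F52A being a fair negative. I know of one place where it makes a poor baseline: in MKL-1 it raises T antigen transcripts and large T protein, both of which wild type lowers. If I were measuring T antigen repression, comparing the two directly would exaggerate it, and I'd need induced GFP as the reference for each.

This panel is only about clumping, though, and F52A doesn't cause dense clumping in MKL-1. For this readout it's a good negative control, so the ordinary comparison answers the question.

Here is how I'll run it.

1. I'll seed equal numbers of viable cells from both lines, in biological replicates, with induced and uninduced wells for each.
2. I'll induce with 2 μg/mL doxycycline and replace the medium and doxycycline on day 3.
3. I'll take photographs at the start, on day 3 before feeding, and on day 6, at one magnification. Pipetting breaks up aggregates, so every well gets identical handling.
4. I'll define a dense clump before looking at the images, since MKL-1 normally grows in loose floating clusters. Then I'll score the images with their labels hidden.
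5. I'll confirm that both TAZ proteins are expressed, so that an absence of clumps can't be blamed on failed induction.
6. I'll compare induced wild type with induced F52A, treating each independent culture as one replicate. The uninduced wells will show whether the lines look alike to begin with.

Two lines are enough. I'll go ahead with F52A as the control, and if only wild type forms dense clumps, I'll conclude that the clumping requires TEAD binding.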